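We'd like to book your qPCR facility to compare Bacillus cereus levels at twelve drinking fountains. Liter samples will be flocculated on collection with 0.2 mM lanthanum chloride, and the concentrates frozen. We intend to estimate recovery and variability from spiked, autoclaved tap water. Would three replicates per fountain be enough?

We can't say yet, because your estimates will come from a sterilized stand-in. Such preparation can change how a sample behaves, and replication cannot correct a loss that affects every real sample.

Your fountain water may yield far fewer cells than the stand-in predicts, leaving you with repeated nondetects and fountains wrongly ranked as equally clean.

Flocculation with lanthanum can succeed in autoclaved tap water and give no concentration in fresh water, probably through a shortage of alkalinity. Setting the pH between 7 and 9 won't rescue it. Please add 20 mM sodium bicarbonate (1.68 g per liter) before the lanthanum. B. cereus is then usually captured well at high spikes, though other species may not be. Pilot this in unautoclaved fountain water, including your expected densities, and send us both phases. We'll choose the replicate number from that variability.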